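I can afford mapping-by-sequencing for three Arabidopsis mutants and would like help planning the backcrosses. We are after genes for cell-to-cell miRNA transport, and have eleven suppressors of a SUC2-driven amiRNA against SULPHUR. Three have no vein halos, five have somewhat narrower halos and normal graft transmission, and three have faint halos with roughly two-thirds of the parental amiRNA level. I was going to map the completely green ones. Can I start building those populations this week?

Revisit the shortlist first, because it determines which genes you will clone. SUC2 halos are partly supplied through primary plasmodesmata and the phloem, so your five mild mutants could have serious defects in secondary plasmodesmata. Normal grafts do not exclude that. The fully green plants may simply have lost silencing.

1. Cross all eleven to a fertile, single-locus line expressing the amiRNA from ATML1. Recover homozygous mutants with matched reporter dose and no SUC2 transgene. Bleaching now requires passage from epidermis to mesophyll through secondary plasmodesmata.
2. Look for partial regreening, scored as chlorotic area over rosette area against the ATML1 parent.
3. Compare mesophyll/epidermis amiRNA ratios with that parent's. Include your three low-abundance mutants, since reduced levels and reduced movement can coexist. Meanwhile, you can compare epidermis/vasculature ratios in the existing SUC2 plants.
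4. Map mutants with a lowered ratio, normal AGO1 loading and, ideally, undiminished target silencing in the epidermis.

Experience with this reporter is limited, so keep every stock until you have seen both phenotypes.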